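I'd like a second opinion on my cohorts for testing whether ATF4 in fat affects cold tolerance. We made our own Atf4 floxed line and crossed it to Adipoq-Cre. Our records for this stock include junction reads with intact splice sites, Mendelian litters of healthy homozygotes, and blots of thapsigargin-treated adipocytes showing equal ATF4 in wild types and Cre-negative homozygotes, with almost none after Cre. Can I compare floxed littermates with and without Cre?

Yes, go ahead with the littermate design. It misleads when an insertion impairs the gene before recombination, as reported for Atf4 allele MGI:4360510, where the loxP cassette disrupts the first splice donor and leaves the controls deficient. Yours is a separate allele with intact junctions, and its Cre-negative homozygotes induce as much protein as true wild types. That settles the concern, so no further allele validation is needed. Mate Cre-positive with Cre-negative homozygotes, match the offspring for age and sex, and measure cold tolerance blind to genotype.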